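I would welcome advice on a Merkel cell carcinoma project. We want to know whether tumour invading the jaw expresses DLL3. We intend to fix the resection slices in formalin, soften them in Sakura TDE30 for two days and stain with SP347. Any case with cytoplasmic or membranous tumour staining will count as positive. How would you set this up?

Most people would allow for some fading and trust whatever still stains. Two days in TDE30 does weaken DLL3 in cell blocks, but it can also produce false membranous staining, so far noted only qualitatively in one line. Jaw tissue needs its own check. Use Kristensen solution, which leaves cell-block staining without detectable loss. Split formalin-fixed negative and low-positive tissues, decalcify half of each for your maximum time, and stain both halves with SP347 and a negative reagent control. If the negative gains staining or the low-positive fades, hold membranous-only, weak and negative calls and obtain undecalcified tumour.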